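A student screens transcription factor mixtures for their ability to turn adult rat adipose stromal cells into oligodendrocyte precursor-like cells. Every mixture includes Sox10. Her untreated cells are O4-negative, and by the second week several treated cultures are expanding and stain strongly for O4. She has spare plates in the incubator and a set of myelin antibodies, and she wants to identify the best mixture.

Question 1. Does the new O4 staining identify successful mixtures?

No. Sox10 by itself makes these cells multiply and display O4 while they stay flat and incompletely converted. A negative untreated culture cannot reveal this, so she needs a Sox10-only control as well as empty vector.

Question 2. Which myelin antibody should decide the ranking?

She should use the one against myelin-associated glycoprotein (MAG), which the starting cells lack and converting cells express unusually early. MBP, MOG, CNPase and O1 can all be detected before treatment. The evidence comes from a single laboratory, so she should confirm that MAG is rare in both controls.

Question 3. When and how should she score the spare plates?

She should fix them at about four and six weeks, because converted cells only begin to emerge at three to four. With the threshold set on empty-vector wells, she counts MAG-positive, small-bodied, branched cells across whole wells, divides by intact nuclei and multiplies by 100. She then compares each mixture with Sox10 alone.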